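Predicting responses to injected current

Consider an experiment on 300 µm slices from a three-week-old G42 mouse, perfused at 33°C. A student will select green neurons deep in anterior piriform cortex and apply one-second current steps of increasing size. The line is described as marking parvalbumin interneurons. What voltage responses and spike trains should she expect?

She should expect strongly adapting trains that peak near 70 Hz, spikes about 1 ms wide and input resistance around 450 MΩ. The line's familiar fast-spiking profile comes from neocortex. Applied here, it underestimates resistance about sevenfold, making the planned steps far too large.

She should first measure resistance, spike width and top rate in roughly five piriform and five neocortical green cells from the same slices. If only the piriform group departs from published figures, she should scale her steps to her own readings and stain for parvalbumin.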